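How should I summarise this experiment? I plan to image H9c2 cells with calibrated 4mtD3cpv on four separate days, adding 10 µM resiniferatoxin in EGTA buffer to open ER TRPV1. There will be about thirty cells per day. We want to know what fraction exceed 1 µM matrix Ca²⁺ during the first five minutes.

Best answer: Counting responders to a weak stimulus can mislead, because changes below the detection limit get counted as zeros. This leak is such a stimulus. Although 4mtD3cpv follows ATP responses, it misses the small early rise, probably partly through low affinity. Showing that any rise occurs takes mito-R-GECO1, used well before the fall seen at 30 minutes.

Your cutoff, however, is 1 µM, comfortably within the range of a sensor with a Kd near 0.6 µM. A cell that creeps just above 0.1 µM belongs below that line whether you see it move or not. Carry on with 4mtD3cpv, calculate the fraction crossing the cutoff each day, and report all four values, even if they are zero.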